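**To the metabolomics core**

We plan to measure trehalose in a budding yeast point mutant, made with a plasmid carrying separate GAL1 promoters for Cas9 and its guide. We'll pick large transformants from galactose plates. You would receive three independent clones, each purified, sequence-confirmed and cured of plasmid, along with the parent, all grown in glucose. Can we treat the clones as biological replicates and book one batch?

**Reply**

Picking vigorous cells after a burdensome treatment tends to collect those that dodged it. With two GAL1 promoters, recombination probably removes editing machinery, so large colonies are often unedited and small ones are the better source when yield matters. Unedited clones counted as mutants would shrink your apparent trehalose difference.

For that error to arise, however, an unedited clone must reach the assay. Every one of yours will have the mutation confirmed and the plasmid gone. Recombination may well happen on your plates and lengthen the search, but it can't dilute this comparison.

So yes, treat the three clones as biological replicates and book one batch. Grow three parent cultures alongside, harvest at matched density, and analyse as usual, with no adjustment for original colony size.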